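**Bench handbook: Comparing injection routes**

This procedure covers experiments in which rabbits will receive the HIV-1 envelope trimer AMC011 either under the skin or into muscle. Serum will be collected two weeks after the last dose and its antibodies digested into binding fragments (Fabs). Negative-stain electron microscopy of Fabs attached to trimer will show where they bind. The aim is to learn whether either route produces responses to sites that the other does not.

Map every rabbit on two trimers, AMC011 and the related AMC009. In rabbits immunized with AMC011, the vaccine trimer alone misses responses on the relatively conserved gp41 subunit, and AMC009 adds responses in a sizable minority of animals. With one probe, a whole route group can appear to have ignored a site that it targeted.

1. Reserve at least 2 mg of Fab and two imaging slots per rabbit. The second probe doubles both requirements, so allow for it before promising serum to other assays.

2. Keep each animal's Fab separate. You need to count responders in each group, and a pool cannot tell you which rabbits contributed a response.

3. Incubate 1 mg of Fab overnight with 15 µg of AMC011, and another 1 mg with 15 µg of AMC009. Do not drop the AMC011 tube to save material, because AMC009 misses responses on the gp120 subunit and some on gp41.

4. Purify each mixture by size-exclusion chromatography. This removes unbound Fab that would crowd the images.

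5. Stain, image and process the two complexes separately, so that every site you assign can be traced to the probe that showed it.

6. Make three lists for each rabbit: sites seen on AMC011, sites seen on AMC009, and sites seen on either. Accept a site even if only one probe shows it, since each has gaps. Whether the pair catches everything is unsettled, so treat the third list as that animal's minimum repertoire.

7. Compare the routes using all three lists. This shows whether an apparent difference depends on the probe. If a group lacks a site on AMC011 but shows it on AMC009, that group did target it.

8. Word the negatives according to what was measured. Wherever both maps are empty, enter "not detected with these probes" in the final table.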